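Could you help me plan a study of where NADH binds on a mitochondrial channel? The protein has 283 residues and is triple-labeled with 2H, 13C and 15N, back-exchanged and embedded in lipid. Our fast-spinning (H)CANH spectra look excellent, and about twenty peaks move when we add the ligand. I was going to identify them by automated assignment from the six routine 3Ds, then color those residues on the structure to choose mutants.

Your binding map depends on assignment coverage, and that schedule could leave three quarters of the residues unnamed. In a chain this long, coincident amides make carbon grouping ambiguous despite excellent resolution.

Add the 4D experiments (H)COCANH and (H)(CO)CACONH to your initial request, so that links rest on paired CO and CA shifts. If test scans are too weak, link nitrogens using (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Limited experience suggests either pair about doubles coverage and more spectra add little. Check for that plateau with subsets of your lists, extend manually, and verify every stretch before choosing mutants.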